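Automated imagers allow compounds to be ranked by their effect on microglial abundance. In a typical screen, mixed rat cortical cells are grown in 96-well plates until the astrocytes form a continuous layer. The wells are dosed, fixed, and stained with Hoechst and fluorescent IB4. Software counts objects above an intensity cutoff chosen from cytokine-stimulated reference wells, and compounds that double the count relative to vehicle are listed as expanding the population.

The cutoff was chosen in stimulated wells, where many microglia are round and bind IB4 strongly. Vehicle wells usually contain more ramified cells, whose signal may barely exceed that of the astrocytes. The software can therefore miss much of the baseline, and a compound that merely rounds existing cells can become a hit. Reducing the cutoff makes it count background as well.

Give the imager a different channel for totals. Stain every well for Iba1 or CD11b with a Cy5 secondary antibody, titrating until thin processes are visible in vehicle wells. Acquire at least ten randomly positioned fields per well at fixed exposure, and count the Hoechst nuclei within antibody-positive cell bodies. Rank compounds on this number. As a separate output, divide the round, IB4-bright microglia by that total.

The concern rests on qualitative co-staining, so measure its size on your own plates. Run the lectin-only analysis on double-stained vehicle wells and determine what share of the antibody-positive cells it finds, treating round and ramified cells separately.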